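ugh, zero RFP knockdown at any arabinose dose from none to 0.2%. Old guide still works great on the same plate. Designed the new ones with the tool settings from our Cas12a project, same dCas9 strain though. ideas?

The Cas12a settings are almost certainly the problem. They pick targets with a TTTV PAM on the 5′ side, whereas the usual S. pyogenes dCas9 needs NGG immediately on the 3′ side. Your old guide shows that the strain, induction and readout are fine.

Map the new spacers onto your RFP sequence and look at the three bases after each protospacer. If they aren't NGG, you have your answer. Redesign with the SpCas9 setting and 20-base spacers, leaving the PAM out of the oligos. Pick three that pair with the nontemplate (coding) strand within roughly the first 200 bases of the gene. To do that by eye, find CCN on the coding strand and take the reverse complement of the next 20 bases. Before ordering, compare the cloning overhangs with those for your old guide, and make sure no Cas12a repeat has been carried over.

If any current guide happens to have an NGG, check its strand, because guides pairing with the template strand inside a gene often repress poorly. If both are right, sequence the promoter, spacer and scaffold to catch an empty vector or the wrong backbone.

Retest at zero and 0.2% arabinose alongside the old guide and a non-targeting control, reading RFP per OD after at least five doublings. If good sites are scarce, target the promoter, where either strand works.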